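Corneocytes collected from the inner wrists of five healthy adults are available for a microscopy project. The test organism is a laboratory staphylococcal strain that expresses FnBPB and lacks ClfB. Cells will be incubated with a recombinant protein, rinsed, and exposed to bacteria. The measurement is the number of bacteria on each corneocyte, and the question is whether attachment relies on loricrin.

Use the loricrin-binding domain of ClfB as the principal blocker, and measure aggregation as well as attachment. The reason follows from what a count contains.

Let B be background attachment and L be attachment through the ligand. Buffer-treated cells carry B + L bacteria. Covering a fraction f of the ligand leaves approximately B + (1 − f)L.

FnBPB's own domain, however, may bind FnBPB on bacteria and recruit an additional number, R. The count becomes B + (1 − f)L + R, so the apparent inhibition is fL − R. When R approaches fL, excellent coverage looks like no effect, and new clumps may be the only clue. Leaving out zinc does not ensure that R is zero.

A blocker that recruits nothing removes R. Therefore, divide each donor's cells among buffer and the ClfB, FnBPB, and nonbinding ClfA domains, each at 6 µM. Score at least ten cells per condition blind, reporting 100 × treated mean / buffer mean and clumped bacteria / total bacteria.

Inhibition by ClfB but not ClfA supports overlapping ligands, although ClfB binds several. The recruitment term rests on slender evidence, so test whether surface-bound FnBPB domain captures bacteria only when they express FnBPB.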